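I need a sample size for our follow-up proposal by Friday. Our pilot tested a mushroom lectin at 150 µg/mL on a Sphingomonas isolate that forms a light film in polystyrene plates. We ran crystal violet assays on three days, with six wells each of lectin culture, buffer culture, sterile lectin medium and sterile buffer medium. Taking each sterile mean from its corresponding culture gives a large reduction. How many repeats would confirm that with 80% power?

The effect size needs checking first, since the subtraction itself may have produced it. A lectin can cause more staining without bacteria than with them, and you would then be powering a study to confirm an overcorrection. How many lectins and strains behave this way is unknown, so work through your pilot as follows.

1. Graph the four uncorrected means for each day. Buffer cultures must stand clearly above sterile buffer. If sterile lectin clearly exceeds lectin culture, it cannot be that culture's background, though a lower value would not validate it.

2. Blank both cultures with sterile buffer and calculate each day's D, the lectin culture minus the buffer culture.

3. Present I, sterile lectin minus sterile buffer, separately. Assuming cultures retain between none and all of this interference, the real effect lies from D − I to D, give or take sampling error.

4. Choose the smallest worthwhile reduction, δ, and take s as the standard deviation of the daily D values. You need roughly 8(s/δ)² independent days. Refine this with a paired t-test power calculation, remembering that three days estimate s poorly.

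If D is near zero, say that the pilot showed no detectable staining change, and budget for microscopy before promising inhibition.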